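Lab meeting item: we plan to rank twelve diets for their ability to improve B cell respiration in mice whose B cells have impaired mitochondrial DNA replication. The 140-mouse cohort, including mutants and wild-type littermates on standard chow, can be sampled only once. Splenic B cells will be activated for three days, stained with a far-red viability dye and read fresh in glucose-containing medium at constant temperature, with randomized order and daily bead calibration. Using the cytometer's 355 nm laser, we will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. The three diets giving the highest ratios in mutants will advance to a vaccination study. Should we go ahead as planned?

We start from sound logic: a weak respiratory chain lets NADH accumulate and reduces flavins, so restoring respiration should raise the ratio. Beads, randomization and constant temperature take care of drift, and the far-red dye sits well clear of both signals. The 355 nm laser does excite flavins, although the NAD(P)H emission tail will enter their channel. That spillover alone should mostly compress the scale without reordering the diets.

But we are selecting the highest ratios, so we need to ask what else produces them. Activated B cells enlarge, increase glycolysis and build up their NAD(P)H pools. Cells that barely activate, or are short of reducing substrate, can have little NAD(P)H and therefore a high ratio while consuming very little oxygen. Early apoptotic cells can also look oxidized, and their intact membranes will exclude our viability dye. Glucose in the medium prevents simple starvation, but cannot make a stalled cell use it.

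Is that likely here? Mutant cells will dilute their mitochondrial DNA as they divide over three days, so those that divide least may also retain the least severe defect. A diet that blunts activation could therefore score well by two routes. Meanwhile, three days in common medium may erode real dietary benefits, making such artifacts more competitive. Wild-type littermates show us the normal ratio, but cannot tell us why a mutant reached it. With twelve diets, we could quite plausibly advance one that suppresses the very response the vaccination study needs, and we cannot resample to find out.

That risk is too large to go ahead as planned. We should rank the diets on oligomycin-sensitive oxygen consumption per live cell, measured in the same day-three cultures, and keep the optical ratio as supporting information. We should establish that assay on spare mice before sampling the cohort, and advance only diets whose cultures show preserved activation and expansion.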